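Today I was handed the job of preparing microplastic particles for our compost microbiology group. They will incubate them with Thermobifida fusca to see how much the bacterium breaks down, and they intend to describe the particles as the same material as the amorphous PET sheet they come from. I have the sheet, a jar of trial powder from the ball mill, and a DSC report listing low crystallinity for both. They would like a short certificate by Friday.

What would I be certifying? The bacterium attacks PET with secreted enzymes, so chain mobility should matter here too. Milling can turn mobile amorphous material into a rigid amorphous form that hydrolyzes less readily, and the crystallinity figure would not show it. The group could blame the organism for something my mill did. Only mobile material contributes to the glass-transition step, so its height is the number I most need.

I'll keep some sheet unground, freeze the rest in liquid nitrogen and keep it cold while milling, since friction probably does the damage by heating. The sheet, trial powder and new powder will all dry at room temperature.

After calibrating heat capacity, I'll run three pans of each, holding 5–10 mg, from 0 to 300 °C at 10 °C/min. I must use the first heat, as a melted sample has lost its history.

For ΔCp, I'll draw the baselines from below and above the transition to its midpoint and divide the offset in W/g by 0.167 K/s. Should a relaxation or cold-crystallization peak get in the way, I'll switch to a modulated scan and read the reversing signal.

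My mobile fraction is then ΔCp over 0.405 J/(g·K). Crystallinity is (ΔHmelting − |ΔHcold crystallization|) over 140 J/g. Subtracting both from one leaves the rigid fraction.

I'll certify only powder that matches the sheet on all three. My opening tolerances are three percentage points for crystallinity and five for the others, but these are unvalidated and I'll revise them from my replicates. A clear move from mobile to rigid means rejection.

I don't know how large the effect is in live cultures, and a whole-particle average could hide an altered surface. I'll ask the group to incubate cold-milled and deliberately uncooled particles from the same sieve fraction, so we can see whether breakdown follows mobile content.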